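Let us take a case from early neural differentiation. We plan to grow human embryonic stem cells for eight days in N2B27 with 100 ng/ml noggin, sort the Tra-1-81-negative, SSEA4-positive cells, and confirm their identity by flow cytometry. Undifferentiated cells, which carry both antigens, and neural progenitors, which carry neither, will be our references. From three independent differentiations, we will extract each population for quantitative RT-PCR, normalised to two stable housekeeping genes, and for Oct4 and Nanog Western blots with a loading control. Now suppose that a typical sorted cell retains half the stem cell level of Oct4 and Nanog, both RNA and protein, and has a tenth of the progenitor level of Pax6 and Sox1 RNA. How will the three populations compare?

The sorted cells will lie between our two references. For Oct4 and Nanog, both RNA and protein, stem cells will be highest, sorted cells about half as high, and progenitors low or undetectable. For Pax6 and Sox1 RNA the order will reverse, with progenitors highest, sorted cells at about a tenth of their level, and stem cells near background. We might ask whether a mixture of stem cells and progenitors could give such averages, but roughly half the sample would have to be undifferentiated, and our flow check would readily reveal that many Tra-1-81-positive cells. We can therefore read the profile as an early intermediate, losing pluripotency factors while just beginning neural gene expression.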